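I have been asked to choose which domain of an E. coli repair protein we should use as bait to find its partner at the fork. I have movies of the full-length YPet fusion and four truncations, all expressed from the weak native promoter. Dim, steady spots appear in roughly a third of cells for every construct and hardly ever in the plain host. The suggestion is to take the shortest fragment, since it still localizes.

First I need YPet alone, made from that promoter and ribosome-binding site, with comparable brightness and growth. Free fluorophore can produce steady spots at plausible fork positions in about as many cells as I am seeing, and the plain host cannot reveal that. Every truncation might appear to localize simply because every one contains YPet. Not all labs find this, so I must test our microscope.

Across independent cultures, I will compare each stable-spot fraction f with the YPet fraction b. If the two sources of spots are independent, (f − b)/(1 − b) approximates the specific share. A few points of difference will not justify a bait.

Any excess must also fall in non-growing stationary cells held in salts before I attribute it to replication. Tagged DnaX and HolA, at about three copies and one per fork, will help bracket our sensitivity.

If even the full-length protein matches YPet, these movies cannot map a recruitment domain. I will report binding as undetected at our limit, leaving sparse or brief binding open, and postpone the choice.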